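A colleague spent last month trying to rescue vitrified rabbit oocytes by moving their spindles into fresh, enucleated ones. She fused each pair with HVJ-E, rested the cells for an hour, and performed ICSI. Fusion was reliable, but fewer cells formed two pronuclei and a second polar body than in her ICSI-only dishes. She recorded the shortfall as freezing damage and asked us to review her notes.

Freezing may not explain the loss. Transfer can activate oocytes even with HVJ-E, letting meiosis resume without sperm during the rest. She should try injecting the intact recipient first, moving it straight into 2.5 µM cytochalasin B for 5–10 minutes, then exchanging spindles, fusing promptly, and washing well. In mice, this can keep normal fertilization near ICSI-only levels. However, findings differ between laboratories, and the supporting evidence does not cover rabbits. Before blaming vitrification, she should run both orders together on age-matched oocytes, with ICSI-only controls.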